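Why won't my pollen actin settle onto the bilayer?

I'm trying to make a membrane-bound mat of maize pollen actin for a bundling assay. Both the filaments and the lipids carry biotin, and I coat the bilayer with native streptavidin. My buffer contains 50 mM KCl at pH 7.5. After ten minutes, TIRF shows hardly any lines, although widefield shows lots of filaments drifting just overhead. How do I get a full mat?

The natural first move is to add more actin, but yours already isn't reaching the pockets. Native streptavidin and actin are both negative here. Screen their repulsion by loading in 0.5–1 M KCl for ten minutes, then rinse at that concentration.

This advice depends on the linker. Positively charged avidin needs about 50 mM because its attraction helps capture, while neutravidin tolerates either extreme. The evidence is mainly qualitative, so look for stationary TIRF lines yourself. Separately, confirm that biotin-blocked streptavidin retains few filaments, since high salt cannot guarantee specificity.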